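A control that leaves out a whole component also leaves out its incidental effects.

In cell staining, mast cells bind antibodies regardless of what those antibodies recognise. A control tube without the antibodies cannot reveal this stickiness, so the mast cells are miscounted as other blood lineages. Matched irrelevant antibodies expose it.

In enzymology, a shortened ligase can need a carrier protein to build ubiquitin chains even when that carrier cannot carry ubiquitin. Omitting the carrier stops the reaction, so an inactive protein looks active. Both comparisons mistake presence for specific function.

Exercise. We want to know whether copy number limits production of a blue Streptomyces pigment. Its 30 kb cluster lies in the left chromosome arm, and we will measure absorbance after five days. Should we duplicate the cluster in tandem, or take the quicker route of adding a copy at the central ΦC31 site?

Solution. The quicker route introduces a new position along with the copy, and whatever accompanies an addition gets counted as its effect. Like the antibody-free tube or carrier-free reaction, an empty vector misses that contribution, so dosage could be overrated.

Prefer tandem duplication, which largely preserves context. A single relocated cluster can match two copies, although findings are mixed and some strains gain nothing. If you use ΦC31, check by deleting the native cluster and integrating one copy there. Credit dosage if several such clones match the empty-vector control while two-copy clones exceed both.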